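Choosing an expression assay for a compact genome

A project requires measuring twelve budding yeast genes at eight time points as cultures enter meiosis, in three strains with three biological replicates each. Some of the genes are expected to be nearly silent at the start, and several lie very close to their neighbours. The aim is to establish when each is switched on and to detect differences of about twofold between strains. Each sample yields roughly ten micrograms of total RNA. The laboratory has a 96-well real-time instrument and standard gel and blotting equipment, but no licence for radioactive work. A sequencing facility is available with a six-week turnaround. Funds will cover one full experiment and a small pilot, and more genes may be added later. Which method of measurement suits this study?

Strand-specific RNA sequencing is the best fit. Several meiotic genes, including IME4, are transcribed on the antisense strand when they are off, and transcripts from close neighbours can overlap. Ordinary RT-qPCR counts both strands, so a silent gene can appear to be on. Other genes, such as NDC80, switch to longer, poorly translated isoforms, which read coverage can reveal. Sequencing also includes any genes added later, and six weeks is tolerable given that qPCR on these 72 samples would take about 30 plates.

Use the pilot to check synchrony and sampling times, since poor timing can easily mimic a twofold difference. Sample each strain hourly, follow divisions by DAPI staining, and measure IME1, IME2 and NDT80 by RT-qPCR for a quick readout. For SK1, 0, 1, 2, 3, 4, 5, 6 and 8 hours is a reasonable starting schedule, while slower backgrounds need longer.

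For the full experiment, grow replicates from independent colonies and submit about 1 µg of DNase-treated RNA per sample for stranded poly(A) libraries, at roughly 10 million reads each. Ask for coverage of whole transcripts, with strains and time points balanced across preparation batches. Analyse sense-strand counts in DESeq2 with strain, time and their interaction, and inspect all twelve loci in a genome browser. Three replicates should generally resolve twofold differences once genes are reasonably expressed. Define onset as the time to half-maximal expression, because fold change over a nearly silent baseline is unstable.

Get a quote first. If 72 libraries exceed the budget, use strand-specific RT-qPCR with tagged gene-specific RT primers, no-primer controls and three reference genes shown to be stable through meiosis. That is also the better route if results are needed quickly. Northern blots with digoxigenin-labelled riboprobes need no licence and show transcript size, but would consume too much RNA for twelve genes. Keep the spare RNA at minus 80°C for a blot of any locus that looks ambiguous.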